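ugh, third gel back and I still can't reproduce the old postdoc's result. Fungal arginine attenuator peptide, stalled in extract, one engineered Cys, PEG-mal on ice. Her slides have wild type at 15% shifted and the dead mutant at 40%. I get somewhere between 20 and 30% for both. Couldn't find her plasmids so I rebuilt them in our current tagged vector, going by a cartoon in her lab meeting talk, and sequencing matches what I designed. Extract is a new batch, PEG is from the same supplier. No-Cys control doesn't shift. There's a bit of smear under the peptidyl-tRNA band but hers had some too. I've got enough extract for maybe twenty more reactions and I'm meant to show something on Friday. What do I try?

My best bet is that your constructs differ from hers. A few residues between the cysteine and the P site can change labelling, and the tag could too. Before using more extract, get her exact sequences from her, her notebook or old oligo orders.

Next I'd suspect arginine, since wild type needs it to behave differently from the mutant. Spend eight reactions on both constructs with low (about 10 µM) and 2 mM arginine, in duplicate, maintaining it through any cushion and labelling. Label a portion of each after RNase and SDS. If those also shift poorly, suspect DTT from the new extract and pellet or desalt first. Ignore the smear.

If denatured samples label well but arginine does nothing, save the remaining twelve reactions for exact rebuilds. On Friday, show that gel and the construct comparison.

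One position can't establish compaction, since even exposed cysteines may label differently between constructs. To test compaction later, scan about 20 to 45 residues from the P site and compare where labelling drops from each construct's own plateau.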